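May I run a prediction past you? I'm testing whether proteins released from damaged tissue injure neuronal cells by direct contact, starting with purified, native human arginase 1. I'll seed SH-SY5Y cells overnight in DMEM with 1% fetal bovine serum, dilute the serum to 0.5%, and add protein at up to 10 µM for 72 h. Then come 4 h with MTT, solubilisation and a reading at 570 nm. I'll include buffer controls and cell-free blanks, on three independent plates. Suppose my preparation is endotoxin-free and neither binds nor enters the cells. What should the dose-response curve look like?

If the protein neither binds nor enters, my first thought is a flat line. But native arginase is an active enzyme, so I need to consider what it does to the liquid around the cells. Could it alter the serum? There is only 0.5%, and arginase isn't a protease, so I see little to worry about there. Its substrate is in the DMEM itself, which contains about 0.4 mM arginine, and it will convert that to ornithine and urea.

Would it be fast enough? Your top dose is roughly 0.35 mg/mL. Even allowing a modest turnover of ten per second at this pH and substrate level, 10 µM enzyme would remove most of the arginine within seconds to minutes. At 10 nM it would take hours, still a small part of your 72 h incubation.

The cells need that arginine. Ornithine won't replace it, and DMEM supplies no citrulline from which to make more. Protein synthesis and growth will stall, and some cells will probably die over three days. Low serum limits how much the controls grow, but both arrest and death will reduce the MTT signal. Buffer controls keep their arginine and cell-free blanks only correct background, so all three plates could agree on what looks like contact toxicity.

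To distinguish the two, I'd use a catalytically inactive mutant or the inhibitor nor-NOHA, and test enzyme-treated medium after filtering out the protein, with and without restored arginine. Extra arginine added alongside active enzyme would simply be consumed.

I expect a falling curve, with its midpoint very roughly in the nanomolar range or below and a low plateau across your micromolar doses, caused by arginine starvation without any direct contact.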